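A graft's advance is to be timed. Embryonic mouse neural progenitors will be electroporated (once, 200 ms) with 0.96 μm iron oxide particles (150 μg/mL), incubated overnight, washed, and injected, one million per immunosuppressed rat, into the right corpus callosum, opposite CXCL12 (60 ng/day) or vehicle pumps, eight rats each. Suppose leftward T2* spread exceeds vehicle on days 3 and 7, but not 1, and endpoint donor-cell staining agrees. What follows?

Labelling by electroporation was developed with iron oxide nanoparticles, roughly a tenth of this diameter or less, and relies on their being small enough to enter during brief membrane disruption. Particles of 0.96 μm are unlikely to enter efficiently that way. However, the overnight incubation allows endocytosis, which works for micron-sized particles, and each carries enough iron that a few give strong contrast. Labelling should therefore succeed even if the pulse contributes little.

The pulse or iron load could alter proliferation or differentiation. Both groups receive the same preparation, though, so this could change absolute performance without readily creating a CXCL12 advantage. Damage severe enough to invalidate a one-week migration comparison is hard to reconcile with donor cells advancing along the callosum.

T2* contrast could also come from blood or from host macrophages that have taken up particles and moved towards CXCL12. For this to explain the result, the signal would have to extend beyond the donor cells, and the matching donor staining argues directly against that.

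It follows that CXCL12 infusion enhances the graft's spread towards the pump, with a difference undetected on day 1, detectable by day 3 and still present on day 7. The similar day 1 spread argues against unequal initial injection dispersal. MRI is a reasonable measure of that advance here, although the timing applies to labelled cells and does not pinpoint when they first began moving.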